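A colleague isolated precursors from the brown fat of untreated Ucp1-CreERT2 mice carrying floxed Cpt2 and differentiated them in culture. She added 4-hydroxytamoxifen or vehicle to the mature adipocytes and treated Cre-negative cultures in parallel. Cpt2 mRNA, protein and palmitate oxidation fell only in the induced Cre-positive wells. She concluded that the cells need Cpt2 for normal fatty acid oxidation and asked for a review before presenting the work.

The essential check is that the gene product was lost in the cells being assayed, and her RNA and protein measurements establish this. Her Cre-negative wells also control for the drug. When whole mice receive tamoxifen, limited evidence indicates that this driver can recombine in some choroid plexus cells, so a reporter survey should precede assigning a systemic phenotype to fat. Here, induction and measurement both took place in a dish, where no other organ could contribute. Her usual controls are appropriate, and she can present the conclusion as written.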